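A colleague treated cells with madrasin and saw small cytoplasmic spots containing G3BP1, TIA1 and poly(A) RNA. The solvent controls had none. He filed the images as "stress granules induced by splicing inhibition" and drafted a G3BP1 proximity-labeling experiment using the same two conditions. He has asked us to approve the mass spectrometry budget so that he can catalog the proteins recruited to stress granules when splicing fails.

Hold the order, because this design would probably catalog a different structure. His three markers are shared by other assemblies. Madrasin puncta lack eIF3b, eIF4B and RPS6, withstand cycloheximide and ISRIB, and have not been shown to arise from splicing inhibition.

He should check his own cells alongside an arsenite control. Take line profiles for each of those three proteins. Try dissolving the spots with cycloheximide (100 μg/ml, 30 min) and preventing them with ISRIB (5 μM, 3 h pretreatment). Blot for phosphorylated and total eIF2α. Judge the results together, since noncanonical granules can fail individual tests, and label the images "stress-like granules" meanwhile.

The premise also needs testing. Splicing inhibition suppresses canonical granules, which his granule-free controls could never reveal. He should image vehicle, madrasin and pladienolide B (0.5 μM, 24 h), each with and without 0.25 mM arsenite for the final 30 minutes. These conditions come mostly from one cancer line and need titrating. If pretreated cells cannot respond to arsenite, there may be few granules to catalog.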